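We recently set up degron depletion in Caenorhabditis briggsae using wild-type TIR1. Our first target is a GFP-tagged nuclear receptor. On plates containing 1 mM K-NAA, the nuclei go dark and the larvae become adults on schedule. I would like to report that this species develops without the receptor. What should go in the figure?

Include a second auxin. In C. elegans, one target can give arrest on IAA and none on K-NAA despite losing GFP on both. Neither is reliably stronger. That evidence covers few proteins, so check your species directly.

Grow the tagged strain and its TIR1-only parent separately on 4 mM IAA, matched ethanol, 4 mM K-NAA, and plain medium, confirming that the parent tolerates these doses. Reproducible arrest on either auxin with healthy controls shows a requirement. Report a negative only if both deplete the receptor and leave development normal.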